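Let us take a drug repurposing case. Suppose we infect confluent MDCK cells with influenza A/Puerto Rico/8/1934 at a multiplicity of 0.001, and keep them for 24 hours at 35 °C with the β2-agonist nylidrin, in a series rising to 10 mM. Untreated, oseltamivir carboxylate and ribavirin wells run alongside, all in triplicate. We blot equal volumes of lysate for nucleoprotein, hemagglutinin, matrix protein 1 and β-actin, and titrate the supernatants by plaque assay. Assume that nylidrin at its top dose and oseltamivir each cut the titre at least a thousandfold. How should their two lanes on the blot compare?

Both lanes should show little or no viral protein, but we expect a normal β-actin band with oseltamivir and a weak or missing one with top-dose nylidrin.

At this multiplicity, only about one cell in a thousand is infected initially, so strong viral bands require several rounds of spread. Oseltamivir blocks that spread and leaves the monolayer intact. Nucleoprotein, hemagglutinin and matrix protein 1 all fade while actin remains.

Could nylidrin be lowering the titre simply by killing the cells? At 10 mM, roughly 3 mg/mL, that is very likely. It is a lipophilic amine, and this dose is thousands of times what its receptor activity requires. Over 24 hours we would expect damaged membranes and a detached monolayer. Dead cells make no virus, and because we load equal volumes, their loss will show in the actin band.

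We therefore cannot count this thousandfold drop as antiviral activity. We should measure viability in uninfected cells across the same series, and interpret only doses that reduce virus while preserving both viability and actin.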